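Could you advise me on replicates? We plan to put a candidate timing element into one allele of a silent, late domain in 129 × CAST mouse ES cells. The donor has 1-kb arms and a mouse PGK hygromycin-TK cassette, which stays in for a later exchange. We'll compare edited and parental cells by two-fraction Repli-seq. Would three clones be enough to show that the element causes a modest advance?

Before counting clones, notice that your edited cells will differ from their parents in two ways, since they gain an active gene along with the element. When a tool affects the quantity being measured, every replicate inherits the bias, and adding more only makes you surer of the wrong answer.

Your cassette could be such a tool. Mouse PGK driving a short hygromycin-TK transcript can make a late domain replicate partly earlier, probably through transcriptional elongation. That evidence comes from one locus, but a modest advance is just what you would attribute to your element.

Switch to human PGK, which supports hygromycin resistance and leaves timing unchanged at nearly all sites examined. Check the species by sequence. Keep the transcript short, terminated and facing away from long genes, because even human PGK can advance timing when it drives a long one.

Three clones are then a reasonable start, with a matching set carrying only the cassette at that site. Calculate log2(early/late) in 50-kb bins, take edited allele minus homolog, and subtract the same difference in parental cells. The cassette-only clones should show no advance beyond replicate variation. Two fractions can hide small shifts in very late regions, so budget for multi-fraction Repli-seq to check that baseline.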